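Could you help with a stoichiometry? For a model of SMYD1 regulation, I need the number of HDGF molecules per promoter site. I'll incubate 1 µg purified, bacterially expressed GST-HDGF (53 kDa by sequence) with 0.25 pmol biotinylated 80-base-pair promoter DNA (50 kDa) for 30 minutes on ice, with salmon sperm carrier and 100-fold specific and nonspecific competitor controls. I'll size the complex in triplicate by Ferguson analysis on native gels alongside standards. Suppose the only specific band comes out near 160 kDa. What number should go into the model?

The arithmetic points to two, since 50 kDa of DNA plus two 53 kDa proteins gives 156 kDa. Before using that, we need to ask what puts two proteins in the complex.

GST could conceivably bind the probe itself, but it has little affinity for DNA, and a band that survives carrier and nonspecific competitor while yielding to specific competitor argues against that. The larger problem is that GST forms a stable dimer. Your 1 µg is about 19 pmol, or roughly 1 µM in a 20 µL reaction, where the fusion should be essentially all dimeric before it meets DNA. A single HDGF bound to the site would therefore bring a second along through the tag, giving the same mass as a true HDGF pair. Tethering could also stabilise paired binding that native HDGF would rarely achieve. Your competition controls would look right in all these cases.

Ferguson sizing is also approximate for a rod-like DNA measured against globular standards, but even a perfect mass would leave this ambiguity.

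I wouldn't put a measured number into the model from this experiment. The band most likely contains one GST-HDGF dimer per DNA, which you would expect whether native HDGF binds singly or in pairs. Cleave off and remove the GST, or express untagged HDGF, then titrate it against the probe and measure the complex, ideally by SEC-MALS or native mass spectrometry. At about 27 kDa per HDGF, expect roughly 77 kDa for one and 104 kDa for two. Until then, run the model with both values.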